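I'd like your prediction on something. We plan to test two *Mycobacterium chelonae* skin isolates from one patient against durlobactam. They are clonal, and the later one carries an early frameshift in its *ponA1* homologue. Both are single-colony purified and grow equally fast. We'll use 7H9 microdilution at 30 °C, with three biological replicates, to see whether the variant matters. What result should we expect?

People often fear that a slow-growing mutant will look falsely susceptible, but your equal growth rates put that aside.

What catches my attention is that the variant gets only one kind of environment in which to reveal itself. A resistance trait can be nearly silent in one culture format and strong in another, and an experiment confined to the first can't tell silence from absence.

I suspect that your liquid MICs will be close together, and that you might dismiss a variant that matters. I can't promise it, because I'm extrapolating from laboratory strains of a related species, where the cause is unknown.

That species is *M. abscessus*, in which PonA1 loss can push the durlobactam MIC up more than sixteenfold on agar, but only twofold at most in broth. So don't accept a flat broth result as your answer. Run agar dilution alongside, on 7H10 with doubling concentrations from 1 to at least 128 mg/L and drug-free wells. Spot 15 µL at an OD600 of 0.05, keep your 30 °C, and check that five days gives good control growth. If the pattern carries over, the later isolate should repeatedly show at least a fourfold rise on agar despite little movement in broth.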